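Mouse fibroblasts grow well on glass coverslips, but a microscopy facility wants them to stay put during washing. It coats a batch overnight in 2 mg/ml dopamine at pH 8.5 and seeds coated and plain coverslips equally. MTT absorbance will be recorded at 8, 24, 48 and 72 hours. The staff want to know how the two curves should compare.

Blank-corrected signal is S = qA·exp(kt), where q is activity per cell, A is the number attached and k is growth rate. Polydopamine raises A, lowers k through surface contact and leaves q unchanged. Free polydopamine does not have this effect.

Dividing coated by plain gives R = (A_coated/A_plain)·exp[−(k_plain − k_coated)t]. Attachment gives only a small head start on good glass, whereas slower division compounds. Thus R should exceed one for about 12 hours and sink below one over 24–72 hours.

Reports conflict, so test this by measuring R at each time and calculating q from DNA-based cell counts.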